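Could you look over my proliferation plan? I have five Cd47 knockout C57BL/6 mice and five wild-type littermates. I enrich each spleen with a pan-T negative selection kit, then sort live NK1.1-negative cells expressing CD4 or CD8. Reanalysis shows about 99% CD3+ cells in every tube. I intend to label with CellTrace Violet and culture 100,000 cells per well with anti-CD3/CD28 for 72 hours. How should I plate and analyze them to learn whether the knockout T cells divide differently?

Your plan is sound, and you can plate by ordinary live counts.

Equal counts can mislead when the product of a pan-T kit goes directly into culture. Cocktails that remove NK cells through CD49b, CD11b and B220 miss immature NK cells lacking those markers. CD47-deficient spleens hold more of these cells, which displace T cells at plating and then divide alongside them. Your sort, however, requires CD4 or CD8 and excludes NK1.1, and both genotypes come out about 99% CD3+. Equal cell numbers therefore mean equal T-cell numbers, and you need no further depletion or seeding correction.

1. Process knockout and wild-type spleens together, alternating their order on the sorter so that neither group waits longer.
2. Label all samples at the same cell density and dye concentration for the same time. Quench with serum-containing medium and wash.
3. Count live cells after labeling, because losses vary between tubes. Plate 100,000 per well in triplicate, using the same antibody lots and concentrations throughout.
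4. Include labeled, unstimulated cells from each mouse to locate the undivided peak. Keep some unlabeled cells to show where autofluorescence begins.
5. Harvest at 72 hours and stain for viability, CD4 and CD8. Use these subset markers for gating, since stimulation lowers surface CD3.
6. Gate live singlets and examine dye dilution separately in CD4+ and CD8+ cells. Report viability and the fraction that has diluted the dye, adding the division index if the peaks resolve well.
7. Average the replicate wells for each animal. Compare genotypes with five values per group, and give the difference with its confidence interval, accounting for litter or sorting day if you paired the animals.

You can interpret a reproducible difference as a difference in how the sorted T cells respond to this stimulus.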